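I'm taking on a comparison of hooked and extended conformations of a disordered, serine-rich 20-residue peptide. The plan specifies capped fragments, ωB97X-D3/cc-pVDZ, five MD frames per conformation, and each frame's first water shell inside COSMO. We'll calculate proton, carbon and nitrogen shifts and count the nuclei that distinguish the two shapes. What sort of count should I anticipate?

The count depends on variation within each group as well as distance between groups, and this plan lets something besides shape change from sample to sample. When a fast, incidental motion is stopped at just a few moments, each moment gives a different answer. The instrument would blend them all, but my statistics will treat them as disagreement.

Those moments are my five water shells. They should improve the average amide proton shift, which will make the calculation look trustworthy, while spreading out the proton and side-chain values especially. I anticipate a very low count, and could mistake it for evidence that the shapes have the same spectrum.

Explicit waters can abolish most of the distinction with so few frames, so I'll propose continuum alone, despite the worse absolute amide values. The shell stays frozen during PM7 relaxation and comes off before the shielding step. This doesn't hold in every lab's hands, so I'll keep hydrated copies of several fragments and check whether their standard deviations really are larger.

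Even without waters, most nuclei will probably miss the cutoff of 3.29 pooled standard deviations. A good empirical predictor might flag roughly a quarter, and DFT fewer. I'll therefore run UCBShift-X first, then screen every nucleus by continuum DFT, since atom type won't identify the successful ones.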